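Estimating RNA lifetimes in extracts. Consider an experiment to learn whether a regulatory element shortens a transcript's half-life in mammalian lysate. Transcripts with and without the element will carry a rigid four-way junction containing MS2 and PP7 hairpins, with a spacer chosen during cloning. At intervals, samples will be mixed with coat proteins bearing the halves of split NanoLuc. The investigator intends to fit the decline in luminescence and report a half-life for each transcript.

Tag both transcripts with M-3-P, the 69-nucleotide rigid junction carrying MS2, a 3-nucleotide spacer and then PP7. Put the low-affinity SmBiT fragment on the MS2 coat protein and LgBiT on the PP7 coat protein. Preserve the hairpin order, because reversing it eliminates signal.

This choice comes first because a decay curve needs room to fall. A tag that starts at background yields no half-life, and a dim one disappears while much of the RNA remains. A spacer that looks short enough is no guarantee. In this scaffold in lysate, 3 nucleotides gives strong light, 11 gives none above background, and 21 brings part of it back. The favored explanation is that the spacer rotates the halves out of alignment and then back in. That is unproven, and the dark RNA may simply fold incorrectly.

Unmodified M-3-P with plain split NanoLuc needs no spacer screen. If the project requires another reporter, scaffold or spacer, screen before collecting time courses:

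1. Titrate RNA in reporter lysate and work below the excess that depresses signal.
2. Compare equal molar amounts of the intended tag and tags with 3-, 5-, 7-, 11- and 21-nucleotide spacers. Try both hairpin orders for a new scaffold.
3. Run no-RNA, binding-defective and flexible-tag controls alongside them.
4. Retain the intended spacer if it approaches the brightest and stands well above the negatives. Otherwise take the brightest.
5. If the flexible tag alone works, adopt it or rebuild the junction. If none works, check reporter and RNA amounts.

This procedure finds a usable tag whichever explanation is right, although it does not tell them apart.

With the tag settled, use a dilution series to find where light is proportional to RNA. Subtract background and, for a single exponential decay, fit the natural logarithm of signal against time to obtain the slope −k. Use only points within the proportional range, and report each half-life as ln(2)/k.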